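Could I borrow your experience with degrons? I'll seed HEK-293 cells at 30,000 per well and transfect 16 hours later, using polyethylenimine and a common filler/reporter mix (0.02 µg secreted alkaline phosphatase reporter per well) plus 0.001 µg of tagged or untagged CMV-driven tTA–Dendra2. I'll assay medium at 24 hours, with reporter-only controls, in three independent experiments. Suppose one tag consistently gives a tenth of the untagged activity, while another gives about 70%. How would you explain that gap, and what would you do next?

Secreted phosphatase reports the cumulative activity of tTA, assuming the reporter has a tTA-responsive promoter. Faster degradation leaves less transactivator and so gives less phosphatase. If that interpretation proved wrong despite well-behaved untagged and reporter-only wells, the fault would have to lie in something specific to a tagged construct.

One candidate is DNA delivery. However, each construct is a small part of a common DNA mixture, so the filler and reporter largely determine the polyethylenimine complexes and their uptake. Explaining the gap would take roughly a sevenfold difference in delivered construct, assuming a proportional response, in every experiment. Similar plasmids are very unlikely to differ that much. A stock concentration error would recur across experiments, but ordinary quantification errors are also far too small.

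The other step those controls cannot see is whether a tag reduces synthesis or impairs tTA function, for example by hindering DNA binding or nuclear entry. This is more credible than unequal delivery, but tTA tolerates many fusions, and nothing given suggests such severe interference. For tags chosen as degrons, turnover remains the simpler explanation.

The likeliest reading is therefore that the first tag is a strong degron and the second a weak one, probably because they differ in how efficiently they recruit the degradation machinery. After subtraction of reporter-only background, 10% and 70% rank their effects, but do not establish a sevenfold difference in half-life, because the reporter accumulates and promoter response need not be linear. The next step is to photoconvert Dendra2 and follow loss of the red signal for both tags and the untagged protein, using more plasmid if 1 ng is too dim. The 10% construct should decay fastest, and brief proteasome inhibition should slow that loss if the degron is proteasomal.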